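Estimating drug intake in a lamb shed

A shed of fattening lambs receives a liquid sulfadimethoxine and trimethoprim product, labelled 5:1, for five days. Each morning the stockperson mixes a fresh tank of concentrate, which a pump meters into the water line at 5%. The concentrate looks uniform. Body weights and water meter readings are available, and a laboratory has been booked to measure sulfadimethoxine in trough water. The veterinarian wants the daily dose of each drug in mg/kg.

Have the laboratory measure trimethoprim as well. Dividing the sulfadimethoxine result by five assumes that both drugs survive the journey equally. Trimethoprim is poorly soluble, and it can arrive at about a twentieth of target while its partner is near target. Precipitation is the likely cause, and neither an organic diluent nor a uniform appearance excludes it.

Sample the concentrate and several troughs before each renewal and about 1, 4, 8 and 12 hours afterwards. Divide each result by its target, which in this tank is twenty times the trough target. Low early values for both drugs suggest that the lines are still filling, whereas one drug staying low indicates selective loss. Then calculate for each drug separately:

Daily dose (mg/kg) = sum over intervals of [trough concentration (mg/L) × water intake (L/kg)].

If trimethoprim goes unmeasured, report it as "not determined", with a footnote giving the nominal dose and warning that delivery may have been far lower. Evidence on the size of the loss is narrow, so no correction factor can replace your own assay.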